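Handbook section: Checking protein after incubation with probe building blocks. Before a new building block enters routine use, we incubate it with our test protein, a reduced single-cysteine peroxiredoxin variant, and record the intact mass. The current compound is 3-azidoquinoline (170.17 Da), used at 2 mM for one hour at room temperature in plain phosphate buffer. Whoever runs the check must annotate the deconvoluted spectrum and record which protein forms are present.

1. Mark the reduced parent without presuming it predominates, because millimolar heteroaryl azide can modify a reactive thiol within an hour, even without copper or alkyne.
2. Look at +142.16 Da (170.17 − 28.01), because thiol attack releases nitrogen and leaves a sulfenamide.
3. Deconvolute below the parent and look at −32.06 Da, because a sulfur-loss species can accompany the adduct.
4. Repeat with thiol-blocked protein, because both peaks should vanish if they require cysteine. This check matters because the supporting evidence comes from just one protein and a different azide.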